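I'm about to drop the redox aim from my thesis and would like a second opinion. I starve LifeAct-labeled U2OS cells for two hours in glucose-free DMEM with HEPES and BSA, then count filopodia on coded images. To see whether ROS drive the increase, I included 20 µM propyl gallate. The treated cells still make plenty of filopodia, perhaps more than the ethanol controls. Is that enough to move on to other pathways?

Adding an antioxidant and expecting inhibition assumes that it removes the active species, but yours probably makes more of it. Propyl gallate can mimic superoxide dismutase, converting external superoxide into H₂O₂ that enters cells. Extra filopodia fit peroxide signaling, so keep the aim until you have done the following.

First, repeat your starvation with and without 60 µg/mL catalase. This is the key test. Use each independent experiment's mean counts to find the fraction inhibited, (starved − starved with catalase) / (starved − fed).

Second, compare complete medium with and without 0.2 mM H₂O₂ for two hours.

Third, test propyl gallate in fed cells, starved cells, and starved cells given catalase. Match ethanol, omit antioxidant antifades, include a glucose add-back, and analyze length apart from number.

If catalase blocks induction and peroxide recreates it, extracellular H₂O₂ is your likely mediator. Losing the enhancement with catalase strengthens that case. Its size is poorly established, so rely on your own repeats. Even a negative catalase result would not exclude ROS inside cells.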